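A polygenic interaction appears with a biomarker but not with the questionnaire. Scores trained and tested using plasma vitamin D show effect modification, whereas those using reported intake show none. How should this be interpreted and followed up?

The two results are compatible, because reported intake is a weak proxy for vitamin D status. Plasma 25-hydroxyvitamin D also reflects sunlight, adiposity, genotype and health. For now, you have a statistical interaction with the biomarker or something it tracks, which does not show that changing intake would alter genetic risk.

I would follow up in this order:

1. Check whether the questionnaire could have detected it. In the same held-out participants, test the plasma-trained score against each standardised exposure and compare confidence intervals. If intake and plasma correlate at 0.2, an effect acting through plasma would be about a fifth as large and need roughly 25 times the sample. Make sure intake includes supplements.

2. Look for confounding, especially by adiposity. Add BMI, season of blood draw, physical activity, smoking and ancestry PCs, each with its own score interaction. Substantial attenuation suggests that vitamin D is standing in for one of them.

3. Rule out a modelling artefact. Use robust standard errors, a spline for vitamin D and an alternative outcome scale, and confirm that training and test sets share no participants or close relatives.

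4. Check for genetic overlap. Rebuild the score without the regions around GC, DHCR7, CYP2R1 and CYP24A1, since a heritable biomarker can correlate with the score itself.

5. Consider reverse causation. Illness and inflammation can lower vitamin D, so use measurements that precede the outcome and, for incident disease, exclude the first two years of follow-up.

6. Test whether the interaction runs the other way. If the outcome modifies genetic effects on vitamin D, your product contains the outcome itself, a bias that survives robust standard errors and replication. Put an additive polygenic score for vitamin D in the product instead, after confirming it predicts plasma levels, and keep measured vitamin D as a main effect. Then swap the traits, retrain and retest, correcting for both tests. A signal in only one direction supports that direction if the other test had reasonable power.

If the signal survives, freeze the score and replicate it in another cohort with plasma measurements. The strongest causal test is a score-by-treatment interaction in a genotyped supplementation trial. Genetically predicted vitamin D, as in step 6, is a fallback, although its power for interactions is low, especially with binary outcomes, so a null settles little. Without support from either, report an interaction with measured vitamin D status whose direction is unresolved, and call the intake result inconclusive unless its interval excludes the expected effect.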